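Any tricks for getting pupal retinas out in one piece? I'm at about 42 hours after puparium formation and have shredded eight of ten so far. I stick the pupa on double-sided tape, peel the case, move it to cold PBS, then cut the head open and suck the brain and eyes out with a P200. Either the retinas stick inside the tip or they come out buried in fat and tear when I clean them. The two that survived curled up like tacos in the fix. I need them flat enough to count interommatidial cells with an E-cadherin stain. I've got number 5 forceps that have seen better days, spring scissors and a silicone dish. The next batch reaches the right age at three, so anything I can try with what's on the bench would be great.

Fix the retinas while they are still attached to the brain, and clean them afterward. The optic lobes support them against curling, and fixed tissue tears much less easily.

1. Before three, cut a P200 tip to an opening of about 1.5 to 2 mm. Coat it with 1% BSA or serum, or pipette spare pupal fat up and down, then rinse. Align your forceps tips and hone them if you have a fine stone.
2. Peel the case as usual and submerge the pupa in cold PBS on the silicone. Pin or hold the abdomen, then cut across the front of the thorax.
3. Snip the head cuticle shallowly along the dorsal midline, away from the eyes, and open it wide. Ease the brain and retinas out with gentle puffs of PBS, since suction through a small hole shreds them.
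4. Puff away loose fat and leave whatever clings. Hold only the central brain.
5. Transfer with the coated tip into 4% formaldehyde in PBS within a few minutes. Fix for 20 to 30 minutes at room temperature, fully submerged, without detergent or rocking.
6. Rinse in PBS with 0.1 to 0.3% Triton, tease off the remaining fat, and stain the complexes whole.
7. Cut the retinas from the optic lobes in a drop of mountant on the slide, using fine syringe needles or insect pins. Lay them apical (convex) side up and lower a coverslip onto thin tape spacers.

Try two pupae first. If they still tear coming out, fix the opened heads for 10 minutes, free the complexes, then finish fixing. If a retina stays cupped, one or two small cuts in the rim will relax it.

Keep the torn ones too, because a flat central patch and a short apical z-stack are often enough for counting. At 25 degrees, most interommatidial cell death is over by 42 hours, so you can afford to work slowly.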